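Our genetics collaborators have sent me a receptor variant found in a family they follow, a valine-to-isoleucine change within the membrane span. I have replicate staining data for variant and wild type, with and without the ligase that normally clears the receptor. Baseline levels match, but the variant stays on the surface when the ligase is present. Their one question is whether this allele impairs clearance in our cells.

If I were claiming that the ligase needs this valine, I would first have to test a featureless helix, here polyleucine, because isoleucine might obstruct a segment with no sequence requirement. But the question concerns the allele itself, and I have measured exactly that allele. Its effect is real under either mechanism. I'll make the usual comparison with wild type, give the variation across replicates and report that the substitution impairs ligase-dependent clearance in these cells. No additional construct is needed.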